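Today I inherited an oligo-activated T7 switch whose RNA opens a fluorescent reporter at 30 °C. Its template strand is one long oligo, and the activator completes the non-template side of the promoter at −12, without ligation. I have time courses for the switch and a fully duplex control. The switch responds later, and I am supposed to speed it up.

Blaming poor annealing would overlook that this layout is slow even when correctly assembled. A non-template nick at −12 roughly doubles response time, whereas a template nick behaves nearly like intact DNA. I will make the non-template strand continuous across the docking arm, promoter and transcribed region. The template strand will have its 3′ end at −12, and an activator, at least equimolar, will supply the rest and pair with the arm. The twofold figure rests on few constructs, so I will compare both layouts' half-response times alongside intact and activator-free controls.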